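When silencing neurons optogenetically, it is tempting to pair the best-trafficked opsin with the strongest expression vector and assume that it does nothing until illuminated. That assumption is unsafe. In Drosophila larvae, high expression (20×UAS) of the inhibitory opsin Aion carrying membrane-trafficking and ER-export signals impairs nociceptive behaviour before the activating light is given, although this rests on a single behavioural readout. Lower expression (5×UAS) is enough to inhibit the behaviour after blue light.

Use the 5×UAS vector pUAST-AttB to insert Aion-ts-mScarlet-ER at attP2. Rear larvae in darkness at 25 °C with 5 mM all-trans-retinal in yeast paste, and handle them under dim red light. Measure each line's response to your test stimulus before activating Aion. As starting values, activate with 460 nm light at 0.08 mW/cm² for 30 s and retest, then reset with 595 nm light at 7 mW/cm² and test again. Leave 30 s of darkness between steps and score blind.

The cause of the baseline defect is unknown. Conductance in the dark, cellular stress from the fusion protein and unintended activation by stray light are all candidates. Lower expression should help with any of these.

To check a line, compare its pre-activation responses with those of identically reared larvae that lack only the Aion transgene. If the Aion larvae already respond less, try lower expression first.

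The defect is known from one pair of larval interneurons, A08n, with behaviour evoked by CsChrimson activation of nociceptors. A low dose also suffices for silencing in electroporated CA1 neurons in rat hippocampal slice cultures, where enhanced Aion at 5 ng/µl DNA silences about as well as the parent opsin at 20 ng/µl. Other opsins, other circuits, adult flies and viral delivery are untested, so treat the baseline there as something to measure rather than assume.

By default, express trafficking-enhanced Aion from 5×UAS in larvae and record baseline behaviour before the first activating light.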